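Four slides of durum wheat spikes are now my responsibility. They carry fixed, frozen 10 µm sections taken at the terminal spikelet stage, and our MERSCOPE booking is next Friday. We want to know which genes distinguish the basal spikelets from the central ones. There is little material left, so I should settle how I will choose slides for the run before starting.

I mustn't wait for these to disappear. Their walls probably survive clearing, and visible sections can decode well. What matters is their glow. I'll compare DAPI-channel autofluorescence at matched settings before and after 3–8 hours of photobleaching in 70% ethanol. After hybridization and embedding, I'll allow one day of proteinase K clearing at 47 °C, then one to four enzyme-free days at 37 °C. On Friday I'll recheck, bleach another three hours if they're bright, and stain. Reduced background and crisp DAPI nuclei mean I can load. Lacking an established cutoff, I'll save pictures to compare with the results.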